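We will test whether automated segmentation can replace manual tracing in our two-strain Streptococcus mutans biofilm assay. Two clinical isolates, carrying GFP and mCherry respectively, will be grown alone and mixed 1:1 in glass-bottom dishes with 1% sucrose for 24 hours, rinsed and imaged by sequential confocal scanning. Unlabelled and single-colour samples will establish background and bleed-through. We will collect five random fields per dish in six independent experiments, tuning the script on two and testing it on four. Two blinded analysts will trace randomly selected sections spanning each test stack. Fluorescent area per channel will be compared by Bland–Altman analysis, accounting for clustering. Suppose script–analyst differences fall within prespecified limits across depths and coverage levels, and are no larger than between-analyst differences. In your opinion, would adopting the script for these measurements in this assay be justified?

What we are asking of the script is quite narrow: given the same images, does it return the fluorescent areas that a person would trace? Each possible problem matters only if it undermines that comparison.

The biology raises the first concern. Streptococcus mutans grown with sucrose builds thick, acidic biofilms. Low pH dims GFP more than mCherry, both proteins need oxygen to mature, and light is lost with depth. Fluorescent area could therefore underrepresent one strain inside microcolonies. That would matter if we were claiming true cell numbers or competitive fitness, but the script and analysts see the same pixels, so switching between them adds no such bias. If the script handled dim regions worse than people do, the comparison across depths should reveal it.

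Next we might worry that bleed-through or matrix background gets counted as cells. Sequential scanning, with unlabelled and single-colour samples, addresses this directly. Crowded chains and intermingled strains could also defeat a threshold that works on sparse growth. However, we are measuring area without needing to separate individual cells, mixed cultures are included, and agreement is stated to hold across coverage levels.

Could the agreement be flattering? Tuning and testing use separate experiments, so the script is judged on biofilms it has never encountered. Random selection guards against choosing easy sections, and accounting for clustering stops neighbouring slices from inflating our precision. Two inconsistent analysts would make an easy benchmark, but the script must also meet prespecified limits, which closes that gap. Four test experiments would say little about other isolates or microscopes, but the proposed use stays within this assay.

Given the results you describe, we would be justified in adopting the script as planned for measuring fluorescent area per channel in this assay. The risk that it performs materially worse than manual tracing appears low, and we can be quite confident in going ahead without further changes.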